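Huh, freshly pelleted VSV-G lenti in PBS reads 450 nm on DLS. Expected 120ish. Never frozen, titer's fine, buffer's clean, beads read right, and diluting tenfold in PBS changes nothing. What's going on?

Most likely the virus is sticking to itself. VSV-G lenti can cluster in PBS once purification removes the serum proteins that keep it dispersed. Clusters survive dilution and dominate the scattering, and titer can stay healthy.

To check, add 10% serum to a diluted aliquot, keeping pH below 7.4, and run a serum-only blank. The large peak should shrink. Serum's own scattering can mimic that, so confirm that more p24 now passes a 0.2 µm filter.

If serum doesn't help, spin a small aliquot at 2,000 to 3,000 × g for 5 minutes, then compare size and p24 or titer before and after. If it still reads large, try a 0.45 µm PES filter.

- If size falls and most of the vector stays, it was a small population of clumps or debris. Add that clearing step to your prep.
- If size and vector both fall, much of the virus is clumped. To limit pellet compaction, pellet through 20% sucrose at about 50,000 to 70,000 × g for 2 hours, soak the pellet at 4°C for a few hours or overnight, and pipette without foaming.
- If size barely moves, consider co-pelleted vesicles or DNA-bound material. Clarify the harvest through 0.45 µm and treat with Benzonase before pelleting (about 25 to 50 U/mL with 2 mM MgCl₂, 30 minutes at 37°C).

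Look at the intensity distribution and PDI too, since a Z-average can hide two populations. Even dispersed preps often read 130 to 160 nm.

For routine cell transduction, I'd use this prep as it is. If you need single particles, add serum where your application allows. Tangential flow filtration or concentrating onto a sucrose cushion avoids a pellet, but clusters may still form.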